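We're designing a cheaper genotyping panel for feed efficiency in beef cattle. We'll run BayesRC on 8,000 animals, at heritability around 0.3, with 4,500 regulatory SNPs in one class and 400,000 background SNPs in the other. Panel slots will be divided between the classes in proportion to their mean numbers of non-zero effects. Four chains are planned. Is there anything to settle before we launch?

Look at the step where a tally of assignments becomes a measure of importance. When data barely distinguish a true source from its correlates, a category can accumulate assignments simply by containing lots of correlates. Your background class is nearly ninety times larger and includes SNPs inherited along with the regulatory ones. Its tally may be inflated, leading you to give up causal sites for imperfect proxies.

BayesRC can do this even if the regulatory class contains every causal variant. For a trait with 4,000 such variants, leakage can be as mild as about 200 effects or as severe as 2,000 to 3,000, mostly minute. A large background count could also be real, and a sensible overall total won't tell you which.

Add a simulation before allocating slots. Use your own 8,000 genotypes, classes and heritability. Make all causal variants regulatory in the first scenario, shift progressively more into the background in the others, and refit replicates of each. Compare counts by class and component with the real fit. If the all-regulatory scenario matches, drop the proportional rule and compare candidate panels by validation accuracy.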